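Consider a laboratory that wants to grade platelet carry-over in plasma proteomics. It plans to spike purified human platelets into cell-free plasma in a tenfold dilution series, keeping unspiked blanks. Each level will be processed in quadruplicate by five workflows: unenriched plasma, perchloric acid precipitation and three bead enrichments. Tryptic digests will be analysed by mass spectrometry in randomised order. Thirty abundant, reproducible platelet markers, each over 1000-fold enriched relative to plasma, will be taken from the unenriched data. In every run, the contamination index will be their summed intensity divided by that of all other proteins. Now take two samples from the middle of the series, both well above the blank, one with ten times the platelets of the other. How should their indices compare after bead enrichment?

I'll start with what the index responds to, which is platelet marker signal relative to everything else recovered. Without added platelets, I would see only a floor from residual fragments, vesicles and proteins released during plasma preparation. Both samples are well above that floor, so the spike supplies most of their marker signal.

Could markers chosen in unenriched plasma mislead me on beads? Each bead will recover them differently, but a fixed recovery factor cancels when I compare two samples within one workflow. To lose the response, the beads would have to miss nearly all thirty abundant proteins. That is unlikely, especially as beads tend to capture platelets and their fragments, and the clear signal above blank argues against it. Different recovery mainly shifts the absolute index between workflows.

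I also wonder about the denominator, since it contains all the other platelet proteins. If these contribute x times the plasma signal in the lower sample, the ratio of indices is 10(1 + x)/(1 + 10x). That gives about ninefold when x is 0.01, 5.5-fold at 0.1 and under twofold at 1. Flattening therefore requires platelets to rival the entire plasma signal already in the lower sample. As a rough example, 1,000 platelets per microlitre supply 0.003% of total protein, and even several hundredfold enrichment brings that to only about 1%. I would expect modest compression in the middle of the series, with a plateau more likely at the top.

So the sample with ten times the platelets should have a clearly higher index with all three beads, approaching tenfold and probably somewhat short of it. The index should grade carry-over properly in this range, with each workflow read against its own dilution curve.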